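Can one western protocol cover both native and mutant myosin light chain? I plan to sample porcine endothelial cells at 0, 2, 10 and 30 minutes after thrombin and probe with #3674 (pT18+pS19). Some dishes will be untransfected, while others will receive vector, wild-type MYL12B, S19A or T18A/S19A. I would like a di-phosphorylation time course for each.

Ordinary westerns suit the native samples, but #3674 also detects S19A carrying only pT18. If binding rests chiefly on pT18 and native mono-phosphorylated chain mostly carries pS19, that would explain the difference, as would the alanine if it permits binding itself.

Resolve the transfected samples on Phos-tag gels, then blot in parallel with #3674 and for total light chain. Each added phosphate slows migration, and the vector sample reveals endogenous bands. Label a singly shifted S19A signal that disappears in T18A/S19A as "pT18 only," and plot it separately from di-phosphorylation.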